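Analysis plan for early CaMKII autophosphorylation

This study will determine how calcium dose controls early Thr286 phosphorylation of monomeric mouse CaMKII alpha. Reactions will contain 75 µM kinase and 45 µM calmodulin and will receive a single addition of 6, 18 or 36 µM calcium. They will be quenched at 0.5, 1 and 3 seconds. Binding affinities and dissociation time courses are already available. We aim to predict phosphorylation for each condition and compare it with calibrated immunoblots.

The primary model will follow calcium loading of each calmodulin lobe through time. This is the most consequential choice in the plan. With limiting calcium and short reactions, equilibrium estimates of fully loaded calmodulin (CaM4) can raise predicted phosphorylation about a hundredfold or more, probably because the rapidly exchanging N-lobe and slowly filling C-lobe are seldom occupied together. The severalfold loss from allowing only CaM4 to bind cannot offset this.

1. We will treat each dose as finite, holding the sum of free and bound calcium constant.
2. We will write mass-action equations for eighteen calmodulin species, covering zero, one or two ions on each lobe, with and without kinase.
3. Every cycle will satisfy Kd(calcium, free calmodulin)/Kd(calcium, bound calmodulin) = Kd(kinase, before loading)/Kd(kinase, after loading). Fits to the dissociation time courses will apportion each ratio between association and dissociation.
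4. Subunits carrying calmodulin will pair and then phosphorylate, at about 1 per second for CaM4 and 10 to 20 times more slowly for a single loaded lobe.
5. We will sample uncertain parameters and rank their partial rank correlations with output at each quench time. Pairing affinity will receive attention at all doses, and kinase affinity for calcium-free calmodulin at the lowest.
6. We will plot free calcium and all loading states. Any run whose summed CaM4 exceeds one quarter of the dose, or 1.5, 4.5 and 9 µM respectively, will be treated as faulty.

Exploratory runs may use four kinetic states, with each lobe taking up both ions at once. We expect these to read roughly 10 to 60 percent high, so reported predictions will use the full model.

The anticipated biases derive from well-mixed monomer models, are experimentally unconfirmed, and do not distinguish slow loading from calcium depletion. We will therefore plot equilibrium and kinetic predictions beside the blots at every dose.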